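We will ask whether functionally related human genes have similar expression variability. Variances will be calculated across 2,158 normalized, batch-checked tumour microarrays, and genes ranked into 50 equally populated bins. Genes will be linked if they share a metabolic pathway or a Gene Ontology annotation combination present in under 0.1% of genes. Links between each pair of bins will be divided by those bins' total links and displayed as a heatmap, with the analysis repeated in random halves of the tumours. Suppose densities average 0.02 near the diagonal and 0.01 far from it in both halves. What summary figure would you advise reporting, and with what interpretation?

Cells near the diagonal represent links between genes of similar variance rank, while distant cells represent links between genes of very different rank. The ratio of their densities therefore addresses the question directly.

Could the network's structure produce this contrast by itself? Shared pathways create cliques and highly connected genes, and both tumour halves use the same network, so their agreement would not rule that out. However, bins are assigned by variance, without reference to links. If genes were placed on the nodes at random, each clique would scatter across the bins, contributing to near and distant cells alike. With a genome-wide array, each bin holds a few hundred genes, which dilutes individual hubs, and dividing by total links further limits their influence. An unusually well-connected bin would tend to leave a stripe or patch. Connectivity alone is thus very unlikely to double the average along the diagonal, which requires linked genes actually to have similar ranks.

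Each half contains 1,079 tumours, ample for ranking variances, and their agreement indicates that the contrast is stable to the choice of samples.

Report the near-to-far density ratio, 0.02/0.01, as an approximately twofold enrichment reproduced in both halves, giving the two densities and the bin distances used alongside it. Functionally related genes tend to have similar expression variability in these tumours, with links about twice as dense between genes of similar variance as between genes of very different variance.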